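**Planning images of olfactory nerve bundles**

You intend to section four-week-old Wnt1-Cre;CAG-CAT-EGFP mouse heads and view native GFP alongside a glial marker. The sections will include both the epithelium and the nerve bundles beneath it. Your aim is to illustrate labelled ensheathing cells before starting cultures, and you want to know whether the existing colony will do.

**Assessment:** Trouble arises when an unlabelled cell type is excluded from a lineage. With P0-Cre at this age, native EGFP overlooks receptor neurons seen by amplified ROSA26-lacZ staining. Findings are mixed across laboratories, so such exclusions call for a local check and a second reporter. Your aim needs only positive ensheathing cells, which this Wnt1-Cre cross labels in both tissue and culture.

**Action:** Confirm that GFP coincides with the glial marker and exceeds Cre-negative background, then proceed with the existing colony.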